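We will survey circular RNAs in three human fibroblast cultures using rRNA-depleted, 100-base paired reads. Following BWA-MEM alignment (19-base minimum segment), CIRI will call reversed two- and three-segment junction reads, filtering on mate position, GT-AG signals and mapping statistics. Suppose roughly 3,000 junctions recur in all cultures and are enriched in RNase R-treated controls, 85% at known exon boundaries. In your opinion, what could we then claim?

Consider what a circle goes through. It is generally long-lived, so a few minutes of harvesting will hardly change its abundance, and lysis stops further splicing. It survives rRNA depletion and is opened during library fragmentation, but retains the back-splice sequence you need. In the RNase R sample, its lack of a free end has already been tested by then.

During reverse transcription, a linear RNA could acquire a false junction by template switching. To explain much of your catalogue, though, this would have to recur at the same GT-AG sites, mostly at exon boundaries, in templates that also resist RNase R. That is implausible for more than a small minority.

At alignment, size affects how the molecule appears. A long circle gives a two-segment junction read, while a short exon or a circle shorter than the read can give three segments. CIRI handles both. Junctions within about 19 bases of a read's end may be missed, but that mainly costs sensitivity for rare circles. Very small circles may also be lost during library preparation. Typical exonic circles are hundreds of bases long, so these losses limit completeness without undermining the calls.

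You could claim roughly 3,000 reproducible, high-confidence circular RNA junctions in these fibroblasts, with 85% using annotated exon boundaries, consistent with spliceosomal back-splicing. Describe that percentage as applying to the detected, GT-AG-filtered set. The data would not establish a complete inventory, full internal structures or functions, but the central claim of widespread circular RNA expression would stand.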